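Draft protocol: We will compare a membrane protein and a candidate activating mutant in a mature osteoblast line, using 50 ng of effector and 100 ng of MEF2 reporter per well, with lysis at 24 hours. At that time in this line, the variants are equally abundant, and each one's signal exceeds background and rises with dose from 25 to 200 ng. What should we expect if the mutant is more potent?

Comments: Unequal expression is the obvious worry, but the protein levels match. A subtler concern is that both proteins are overproduced, which can use up an assay's range. Excess P2Y1 receptor, for example, recruits so much of its partner arrestin unprompted that a stimulating drug adds little. In pre-osteoblasts, unequal variants can likewise look identical by 24 hours, probably because both have reached a ceiling.

For that to happen, the response must have stopped rising. Yours keeps rising to four times the planned dose, so expect a more potent mutant to read above wild type, and proceed as drafted.

1. Transfect both variants and a neutral control with equal total DNA.
2. Lyse at 24 hours.
3. Calculate each variant's induction over the control.
4. Report the mutant-to-wild-type ratio with its dose and time.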